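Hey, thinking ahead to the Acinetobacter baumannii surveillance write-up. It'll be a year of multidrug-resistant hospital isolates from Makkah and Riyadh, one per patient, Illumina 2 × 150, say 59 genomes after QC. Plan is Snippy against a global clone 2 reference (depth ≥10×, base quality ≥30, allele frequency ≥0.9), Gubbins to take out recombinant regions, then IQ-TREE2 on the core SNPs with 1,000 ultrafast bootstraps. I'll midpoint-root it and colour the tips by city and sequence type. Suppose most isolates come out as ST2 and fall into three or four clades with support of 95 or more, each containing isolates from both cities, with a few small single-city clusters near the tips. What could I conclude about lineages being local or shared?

I start with what the tree responds to, which is shared core substitutions. If each city had its own lineages, I'd expect the major clades to separate by city. Could Gubbins erase that separation? It removes many variable sites in ST2, but imported blocks can group unrelated isolates, so masking usually clarifies ancestry. Excessive masking would mainly leave unresolved branches. To manufacture three or four strongly supported mixed clades, it would have to leave consistently misleading substitutions in each, which seems unlikely.

I also wonder about midpoint rooting, since a distant sequence type could pull the root around. That affects the apparent order of descent, but it wouldn't interleave isolates from separate city lineages.

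I'd conclude that the sampled multidrug-resistant population is dominated by several ST2 sublineages shared between Makkah and Riyadh. The small single-city clusters are compatible with recent local spread, which I'd assess using pairwise SNP distances, hospitals, wards and dates. With 59 genomes, I couldn't call those clusters exclusive to one city, and the tree alone wouldn't tell me the direction or timing of movement, or distinguish direct transfer from introductions from a common source.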